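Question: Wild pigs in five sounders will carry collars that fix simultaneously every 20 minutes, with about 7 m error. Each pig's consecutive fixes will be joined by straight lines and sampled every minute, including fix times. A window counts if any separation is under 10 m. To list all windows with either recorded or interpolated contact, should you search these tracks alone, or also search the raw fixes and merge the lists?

Model answer: Each path is reconstructed without reference to the others, and the contact distance is near the position error. Under those conditions, smoothed tracks can lose contacts between group-mates, probably because each is pulled off its fixes in a different direction. For an observed contact to vanish, however, at least one animal's position at that moment has to change.

Here it cannot. The straight segments begin and end on the fixes, which are simultaneous and lie on the sampling grid. Two pigs recorded 6 m apart remain 6 m apart at that minute, and the intervening minutes can only add qualifying windows.

A second search would therefore contribute nothing. Search the interpolated tracks alone, and list each 20-minute window containing a separation under 10 m.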